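Anyone fishing for protein partners with beads assumes that the beads are just a handle. But certain inhibitors, called molecular tweezers, stick to that handle, and compounds that work in solution then appear to fail. Give a dilute molecule enough surface, and weak attractions can compete with the binding you meant to study.

Now let's visit a dental laboratory.

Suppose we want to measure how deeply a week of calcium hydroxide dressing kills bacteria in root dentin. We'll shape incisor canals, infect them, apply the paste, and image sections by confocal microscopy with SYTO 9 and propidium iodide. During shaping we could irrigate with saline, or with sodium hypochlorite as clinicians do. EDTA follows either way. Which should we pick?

Our handle is dentin, riddled with tubules, and our dilute molecules are dyes. Red dye lodged in the matrix would be counted as death, and the dressing would get the credit. The biochemist can abandon beads and work in solution. We need our dentin, so we must mind what we do to it.

And here is something you couldn't deduce. Hypochlorite, especially with EDTA, can make dentin stain red with no bacteria present, brightest at the canal and dimmer farther in. Probably the eroded matrix traps dye. The evidence is slim, but that is exactly the pattern we'd call killing. So pick saline, use the shortest effective sonication in 17% EDTA, and rinse with ultrapure water. Then dress some uninfected roots too, image them identically, and check that they score almost no killing.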